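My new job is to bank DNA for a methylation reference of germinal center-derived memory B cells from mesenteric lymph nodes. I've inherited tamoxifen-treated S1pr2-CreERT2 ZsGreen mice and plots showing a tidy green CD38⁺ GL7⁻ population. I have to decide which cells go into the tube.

Green alone won't do. Activated cells that skip germinal centers get labeled too, even with later tamoxifen, and might fill half my tube. Isotype gating would lose real targets, and antigen bait could enrich the intruders. I'll add the Vav-tTA/tetO-H2B-mCherry division reporter, begin doxycycline three days before tamoxifen, and bank green memory cells that have diluted mCherry as germinal center cells do. Most should have the right origin. Reports conflict and my tissue may differ, so I'll first confirm that they're more mutated than the bright cells.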